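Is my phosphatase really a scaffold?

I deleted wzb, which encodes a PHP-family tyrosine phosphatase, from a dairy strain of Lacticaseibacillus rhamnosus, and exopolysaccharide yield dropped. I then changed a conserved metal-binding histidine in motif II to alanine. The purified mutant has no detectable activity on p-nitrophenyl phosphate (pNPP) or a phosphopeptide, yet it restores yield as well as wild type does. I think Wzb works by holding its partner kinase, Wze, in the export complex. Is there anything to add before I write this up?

Best answer: Find out whether your mutant still dephosphorylates Wze. A PHP enzyme missing a metal-binding histidine can look dead on both of your substrates yet match wild type on its kinase in an endpoint assay. Protein contacts may support the weakened active site, or a slow enzyme may have time to finish. Your rescue could therefore be ordinary catalysis.

1. Make more mutants, above all an alanine substitution of the catalytic arginine in motif III. It is a better candidate for complete inactivity, though it also needs testing.

2. Purify the Wze catalytic domain from E. coli and confirm that it is autophosphorylated.

3. Mix 5 µg each of kinase and phosphatase in 50 µl at pH 8 with 1 mM manganese chloride, and incubate for two hours at 37°C. Optimize pH and metal with wild type, which may barely work at pH 7. Include wild-type, no-enzyme, and EDTA controls.

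4. Immunoblot for phosphotyrosine and total Wze. Divide each lane's phosphotyrosine-to-Wze ratio by the no-enzyme ratio. Call a mutant inactive only if this fraction stays near one after long incubation. To compare rates, use less enzyme and shorter times.

5. Complement the deletion with wild type and a mutant that passed. Check abundance, folding, and Wze phosphorylation in cells.

If that mutant is stable and folded but fails to restore yield, catalysis is probably required. If it restores yield while Wze stays hyperphosphorylated, you have support for a noncatalytic role.

The evidence for this mismatch is narrow, and it does not establish how common it is or whether such mutants work at normal speed or in cells. Your own blots will have to decide. For now, you have shown only that this histidine is dispensable for exopolysaccharide production.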